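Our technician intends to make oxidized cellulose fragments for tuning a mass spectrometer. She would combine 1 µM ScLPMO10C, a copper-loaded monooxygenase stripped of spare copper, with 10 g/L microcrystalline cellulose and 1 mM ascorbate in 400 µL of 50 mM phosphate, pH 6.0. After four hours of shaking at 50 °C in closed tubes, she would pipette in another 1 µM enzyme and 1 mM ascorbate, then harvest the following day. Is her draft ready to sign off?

The second ascorbate dose would go into liquid that still has usable reducing power. Four warm hours make replacement seem prudent, but what ScLPMO10C lacks when it stalls in this recipe is active protein. Fresh enzyme resumes cutting with what the tube already contains, and ascorbate on its own brings no recovery.

The extra dose also carries a penalty. With ScLPMO10C, enzyme plus another 1 mM ascorbate produces less than enzyme alone. She could easily miss that loss, because every tube would receive the same treatment and still contain fragments.

Her starting mixture can stay as written. The afternoon step should read: "At four hours, add 0.4 nmol ScLPMO10C per tube in a small volume, without ascorbate. Close and shake at 50 °C for a further 20 hours, then filter." She should reserve 0.8 nmol per tube altogether, without banking on a doubled harvest.

Strike out the second ascorbate addition and approve the draft.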